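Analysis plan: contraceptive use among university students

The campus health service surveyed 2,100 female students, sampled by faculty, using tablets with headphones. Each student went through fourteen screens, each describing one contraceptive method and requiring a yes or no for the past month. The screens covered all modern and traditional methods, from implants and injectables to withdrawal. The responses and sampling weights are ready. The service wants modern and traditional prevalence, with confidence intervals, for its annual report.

The usual analysis takes reported methods as given and assigns each woman to her most effective one. Its weakness is that it cannot count a method she never mentioned. When answers come from an open question, substantial modern use can go missing, and naming each method can as much as double reported implant and injectable use in some settings. The modern gain can rival the traditional gain when all methods are counted, and it tends to exceed it under most-effective-method coding. Findings differ between research groups, so anyone using an open question should check with a local pilot.

In this survey, every student heard every method described and had to answer for each. Nothing depended on her volunteering it, so that source of omission is absent. We will use the usual analysis, without an upward adjustment or further interviews.

1. We will run routine checks for duplicate records and confirm that all fourteen answers were exported for each student.
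2. We will classify withdrawal and periodic abstinence as traditional, and all other methods as modern, before tabulating.
3. We will code a student as a modern user if she reports any modern method, as a traditional user if she reports only traditional methods, and otherwise as a nonuser.
4. We will calculate each prevalence as the sum of weights in that category divided by the sum of weights for all respondents. The 95% confidence intervals will account for sampling by faculty.
5. We will give the share using both kinds separately, and add it to the traditional-only share to show any traditional use.
6. We will confirm that the three main categories sum to 100%.

The report will state the question format, reference period and counting rule. It will describe the estimates as self-reported use, since the answers were not independently validated.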